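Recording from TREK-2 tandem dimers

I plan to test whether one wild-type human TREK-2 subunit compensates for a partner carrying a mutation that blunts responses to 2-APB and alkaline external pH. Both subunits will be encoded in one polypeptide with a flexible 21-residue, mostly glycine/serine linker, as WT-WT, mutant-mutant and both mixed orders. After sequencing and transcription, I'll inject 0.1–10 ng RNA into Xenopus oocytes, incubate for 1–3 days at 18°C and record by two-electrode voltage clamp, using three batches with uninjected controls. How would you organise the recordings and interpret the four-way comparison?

Your linker could in principle be cut, letting subunits reassort, but glycine/serine sequences are poor protease targets, and cutting an assembled dimer would not readily exchange its partners. Mimicking compensation would require a substantial WT-WT population, which is unlikely. The linker could also affect the two positions differently, which your two mixed orders test.

The solutions need some care because 2-APB can linger in tubing and oocytes, and its boron chemistry depends on pH. Fresh drug at fixed pH, matched DMSO and separate oocytes for the alkaline series should keep those effects small.

I would interleave all four constructs within each batch, adjusting RNA to give roughly 0.5–2 µA at baseline so that activated currents remain well clamped. Let currents stabilise, then collect 2-APB and pH curves at a fixed voltage, with washout, normalising each oocyte to its own baseline. WT-WT should show 2-APB activation and alkaline inhibition, with both blunted in mutant-mutant. If both mixed orders resemble WT-WT, one wild-type subunit suffices. Intermediate responses indicate partial compensation or independent contributions, while mutant-like responses mean that both subunits must be intact. Judge each stimulus separately, and investigate position effects or cleavage if the two orders disagree.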